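Several findings amount to little more than one if a single alternative explains them all.

Yeast that burst without osmotic support, succumb to a wall-targeting drug and signal constant wall stress appear to have weak walls. Yet retained glycerol can produce all three signs, probably by raising pressure against a reinforced wall.

Likewise, different methods of building evolutionary trees can put a bacterium in the same wrong genus, because all start from one faulty sequence alignment. Only revisiting that input exposes the error.

Take a case from skin care.

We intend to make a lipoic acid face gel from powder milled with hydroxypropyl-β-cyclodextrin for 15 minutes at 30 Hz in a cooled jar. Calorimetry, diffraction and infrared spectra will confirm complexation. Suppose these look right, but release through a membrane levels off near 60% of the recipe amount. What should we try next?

The confirmations have a common alternative explanation, because crystals also vanish when a drug becomes disordered and partly degrades. They correspond to the three yeast symptoms, while the recipe amount is the unexamined alignment beneath every release percentage. Blaming tight binding could mean reformulating a gel that already releases everything it contains.

Brief, cooled milling can leave only about 60% of lipoic acid, probably because of heat and shear at impacts, though the figure varies in unknown ways with conditions. Assay fresh powder by HPLC against an unmilled mixture. If it reads low, extend the extraction and assay jar rinses. Recalculate release from measured content. Recalculation cannot restore drug or remove degradation products, however, so if the loss is large, try spray-drying or freeze-drying and choose by recovery.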